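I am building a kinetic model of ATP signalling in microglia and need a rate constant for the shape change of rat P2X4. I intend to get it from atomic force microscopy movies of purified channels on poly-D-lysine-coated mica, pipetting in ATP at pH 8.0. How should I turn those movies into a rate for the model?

Change the recording before fitting anything. Under those conditions, P2X4 can need minutes and high doses for a change that otherwise takes seconds, and your model would inherit that delay. Treat uncoated mica for 30 minutes at room temperature with 1 M KCl and 10 mM Tris-HCl, pH 8.0. Image in calcium-free Tris-buffered saline at pH 7.4, record a baseline with 200 µM caged ATP, then uncage while scanning. Include a UV-only control. The gain may come from pH and delivery as well as the surface. Accept that many particles will move, and fit these movies instead.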